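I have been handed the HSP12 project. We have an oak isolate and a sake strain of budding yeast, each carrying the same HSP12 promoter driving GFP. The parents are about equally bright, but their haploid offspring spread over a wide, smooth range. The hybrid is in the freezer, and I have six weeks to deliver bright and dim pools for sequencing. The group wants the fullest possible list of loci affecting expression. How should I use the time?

My data will come from allele frequencies shifting between pools, and alleles shift in whole inherited blocks. Such varied offspring from similar parents suggest both raising and lowering alleles. If I sort after one meiosis, opposing neighbors will largely cancel, however hard I select. An equal and opposite pair recombining 5% of the time shows a tenth of its effect, or nearly a fifth after three meioses.

So recombination gets my weeks first. I will sporulate the hybrid, then twice mate the spores randomly and resporulate, keeping populations large and unselected. That should yield more loci and narrower peaks.

From over a million haploids of one mating type, I will sort 100,000 per 5% tail of size-corrected GFP. Two further sorts are optional, since they mainly amplify what is already exposed. After sequencing, I will smooth signed G statistics over 40 kb and set thresholds using controls from before and after a fluorescence-blind sort.

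Cancellation is only indirectly supported, and other labs report mixed results, so I will map a one-meiosis sample alongside to check the gain.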